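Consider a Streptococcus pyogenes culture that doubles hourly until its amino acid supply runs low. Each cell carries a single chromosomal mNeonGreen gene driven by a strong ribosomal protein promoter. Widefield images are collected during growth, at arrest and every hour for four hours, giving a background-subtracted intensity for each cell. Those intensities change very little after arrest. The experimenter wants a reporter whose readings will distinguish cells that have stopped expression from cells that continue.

Fluorescence F reflects synthesis s, growth rate μ and decay rate k, so dF/dt = s − (μ + k)F. When growth and synthesis stop, F(t) = F(0)exp(−kt). Untagged protein has a tiny k, which hides shutdown. An ssrA degradation tag raises k, but F(0) must remain visible.

During steady growth, F = s/(μ + k). This suggests that the customary ASV tag should retain about two-thirds of untagged brightness. In S. pyogenes, however, it leaves single-copy mNeonGreen almost invisible, for unknown reasons. Visibility must therefore be observed first, and the mildest tag that decays enough chosen second.

Halving the signal in three hours requires only k = ln(2)/3, or about 0.23 per hour. The species' own tag with the supposedly stable LDD ending provides roughly that and keeps cells visible, so use LDD. Expect about 60% loss by four hours, with no ability to resolve minutes.

Because these rates rest on limited bulk measurements, check yours. Confirm visibility against a promoterless control, block translation during growth and again at arrest, and calculate k = −ln(F(t)/F(0))/t.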